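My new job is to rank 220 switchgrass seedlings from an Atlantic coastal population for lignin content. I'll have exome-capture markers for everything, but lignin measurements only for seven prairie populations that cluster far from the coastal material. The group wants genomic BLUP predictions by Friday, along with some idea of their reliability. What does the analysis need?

My instinct is to add four principal components and run tenfold cross-validation. But those folds would keep every prairie population in training, where the competing models nearly tie. In an unseen switchgrass population, fixed components occasionally cut accuracy by up to 0.4, and a population factor typically cuts it by roughly 0.05. By accuracy I mean the correlation with phenotype within that population, so the seedlings' actual order is at stake.

I'll therefore start with a single fixed mean. I'll correct lignin for field design, retain the differences among populations, and compute relationships across prairie and coastal plants together.

Other groups' findings are mixed, which makes my own check necessary. I'll hold out each prairie population, fit the mean-only, factor and component versions, and put paired intervals on their accuracy differences. I want the worst loss as well as the average. If everything predicts near zero, I'll report the comparison as unresolved. Without a consistent win for structure terms, Friday's list comes from the mean-only fit.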